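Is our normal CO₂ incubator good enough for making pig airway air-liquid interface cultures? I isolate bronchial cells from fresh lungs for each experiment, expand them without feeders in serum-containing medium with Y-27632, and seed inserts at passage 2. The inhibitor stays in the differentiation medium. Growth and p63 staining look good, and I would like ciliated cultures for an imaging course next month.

The usual approach is to do everything in ambient oxygen, and its weakness appears after long expansion. By around passage 30, healthy-looking cells grown that way almost always fall apart during differentiation, so extended cultures should be expanded at 2% O₂.

You seed at passage 2, however, when expansion oxygen matters little provided Y-27632 is present. Go ahead with your normal incubator. Let the inserts reach confluence, remove the apical medium, keep the inhibitor in the medium below, and confirm cilia before the course.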